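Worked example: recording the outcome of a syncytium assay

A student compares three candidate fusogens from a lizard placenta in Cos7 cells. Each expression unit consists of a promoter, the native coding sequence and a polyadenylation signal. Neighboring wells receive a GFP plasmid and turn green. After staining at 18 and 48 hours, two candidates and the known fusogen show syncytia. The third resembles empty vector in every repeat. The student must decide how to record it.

A negative calls for recloning when the candidate was tagged or expressed upstream of IRES-GFP, since either arrangement can conceal weak activity. Here each protein is untagged and has a transcript to itself, and the GFP is in other wells. The assay therefore already uses the format on which activity calls should rest, and its controls worked. The student should record no detectable fusion in Cos7 cells under these conditions, without rebuilding the plasmid. If an explanation is wanted, expression and surface delivery are the next things to examine.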